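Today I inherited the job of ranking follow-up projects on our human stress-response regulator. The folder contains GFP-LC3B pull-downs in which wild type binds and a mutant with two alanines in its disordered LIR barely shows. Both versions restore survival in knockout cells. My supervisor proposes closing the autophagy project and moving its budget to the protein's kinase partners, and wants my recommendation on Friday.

LC3B was the only bait. The mutant might rescue because it still binds other ATG8s, so I cannot recommend closure yet. I will make a companion deletion, from one residue before the core's aromatic position to eight after it, and compare both mutants with wild type on LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. Then I will repeat the rescue. Survival argues for ATG8 independence only if the rescuing mutant has largely lost every paralog that wild type binds. Those deletion boundaries have little precedent, so lingering binding would mean reconsidering them.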